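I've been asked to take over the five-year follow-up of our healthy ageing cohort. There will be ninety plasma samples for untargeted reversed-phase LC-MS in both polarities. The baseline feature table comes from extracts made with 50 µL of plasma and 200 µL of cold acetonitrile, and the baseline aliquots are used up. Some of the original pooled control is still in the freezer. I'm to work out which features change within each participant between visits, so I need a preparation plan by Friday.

My first thought is whether to add acid. For a fresh reversed-phase profiling project, I would bring the plasma to 1% formic acid before the acetonitrile. That increases average signal in both polarities and improves reproducibility, mostly in positive mode, whereas solvent alone gives weaker and more variable measurements.

But half of my comparison already exists, and it was made with acetonitrile only. Every result I report will be a follow-up value set against one of those baseline values. If I acidified now, extraction would change exactly when the visit changes, and a feature that rose because of preparation would look like a feature that rose with age. I can't re-extract the baseline. Matching it is the right choice.

These are my steps.

1. I'll retrieve the baseline protocol and match its tubes, solvent grade, timings, column, gradient and source settings.
2. I'll randomize the ninety samples, thaw them on ice and dispense 50 µL of each. Every batch will include water blanks and portions of the original pool.
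3. I'll add 200 µL of cold, plain acetonitrile to each tube and vortex.
4. I'll chill and spin as the baseline protocol specifies. If it is the conventional procedure, that means 30 minutes of chilling and then 16,000 × g for 15 minutes at 4 °C.
5. I'll collect the supernatants and inject them in random order, with the pool at regular intervals to track drift and link the two runs.
6. I'll process both visits' raw files together, correct for run differences using the shared pool, and calculate each participant's changes.

I won't put acid in the solvent or the finished extracts either, since those would also be departures from the baseline. Friday's plan will specify the original acetonitrile-only extraction for every follow-up sample, blank and control.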